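Can a signal survive the loss of the function that it is supposed to report? In neurons, light from two tagged proteins reports their association in the machinery of transmitter release. Destroying a third component silences the terminals, yet they remain bright spots of association, probably because incomplete complexes still form.

Likewise, two recipes for pancreatic progenitors can give similar counts of marker-bearing cells and very different yields of insulin cells, possibly because one patterns the cells differently. Both readouts are taken before the hardest requirement has been met.

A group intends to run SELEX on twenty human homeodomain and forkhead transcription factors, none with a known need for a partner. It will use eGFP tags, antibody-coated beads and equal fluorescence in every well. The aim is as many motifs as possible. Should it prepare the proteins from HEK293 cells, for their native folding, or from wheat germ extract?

The wells are being equalised on a proxy. Because a proxy can stay high when a subsequent step fails, it exaggerates how much useful material is present. The tag's fluorescence is comparable to the bright terminal, and the two protein sources to the two recipes, which only their end product can rank. Equal glow could therefore hide unequal activity, and a poor source could make genuine binders seem unselective.

Wheat germ is the better first bet, on experience rather than theory. With human C2H2 zinc-finger arrays it produces motifs a little over half the time, about three times as often as human lysate, and neither fluorescence nor a clean blot identifies the winners. The cause is unknown, and the advantage may be smaller for these other families. Run a few matched constructs and known binders from both sources side by side, then choose by reproducible motifs. If wheat germ holds up, keep lysate for rescue.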